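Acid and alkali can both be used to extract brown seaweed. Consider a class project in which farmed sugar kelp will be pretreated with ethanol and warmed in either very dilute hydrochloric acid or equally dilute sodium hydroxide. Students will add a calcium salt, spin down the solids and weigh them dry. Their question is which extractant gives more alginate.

These weights record everything that settles. At 0.01 M, either extractant gives pellets poorer in mannuronic acid than fucose, and some alginate stays dissolved. Most likely the weights overstate yield, with scant alginate released and fucoidan co-precipitating. Salts could add mass too, although hydrolysis losses and uncounted guluronic acid could conceal alginate.

Measure fucose and both uronic acids in washed pellets, unwashed pellets and supernatants, beside a known alginate. If washed pellets are alginate-poor or alginate escapes, try comparing extractants by dry mass × recovery-corrected uronic fraction × 0.907, totalled over the calcium pellet and a subsequent ethanol precipitate.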